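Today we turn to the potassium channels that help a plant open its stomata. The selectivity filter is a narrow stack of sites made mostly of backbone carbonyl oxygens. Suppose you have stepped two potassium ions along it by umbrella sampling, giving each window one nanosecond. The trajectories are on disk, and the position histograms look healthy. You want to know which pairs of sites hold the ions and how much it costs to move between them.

Compute a separate ion map for each rotamer of any slow side chain behind those carbonyls, and then compute its torsional profile at each fixed ion occupancy.

Why bother with atoms that potassium never touches? Because they are attached to atoms that it does touch. Turn the side chain and the backbone can shift. If that happens once in a while, each window holds an accidental mixture of filters, and a stable arrangement can vanish from your map. Your histograms will still look healthy. Phenylalanine 357 plays this role in simulations of CLC-ec1, although structural confirmation of its second rotamer is lacking. For our channel, you have to look.

So first, draw the torsions of all the filter residues for every window. Does one jump only rarely, or change as ions arrive? That is your suspect. Anything hopping many times per window can stay free.

Second comes the part to remember. Hold the suspect in one rotamer, with the same restraint everywhere, just firmly enough that it stays. Bias each ion's height separately, say every 0.5 Å at 20 kcal/mol/Å². Run WHAM. Then do it all again for the next rotamer.

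Third, swap roles. Hold zero, one or two ions in the sites, and drive the torsion in 10° steps at 20 kcal/mol/rad², using more if you miss the barriers. Set out from each rotamer. Different answers mean you need more sampling.

Fourth, say which rotamer each map belongs to, because their zeros have nothing in common. If you want equilibrium, make the torsion a third umbrella coordinate, or write W(z) = −kT ln Σₛ pₛ exp{−[Wₛ(z) − Wₛ(z₀)]/kT}. You choose reference ion positions z₀, pₛ is the probability of rotamer s there, and Wₛ is its map with the restraint's effect inside the basin taken out.

Fifth, close the loop. If a rotamer helps two ions bind, two bound ions should favor that rotamer.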